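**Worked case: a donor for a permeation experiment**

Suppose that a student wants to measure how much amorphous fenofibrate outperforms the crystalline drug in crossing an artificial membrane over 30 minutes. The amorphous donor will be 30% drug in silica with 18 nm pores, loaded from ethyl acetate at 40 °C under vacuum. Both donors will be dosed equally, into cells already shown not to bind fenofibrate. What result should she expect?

Losses to the apparatus, the familiar hazard with greasy drugs, are excluded by the binding test.

Notice instead that one sample is assumed to be amorphous because it was dried down with a porous solid. That outcome depends on the solute staying dissolved long enough to be adsorbed. In a cool solution, saturation arrives early, and this is probably why a portion crystallizes instead.

Her "amorphous" donor is thus likely to contain crystals and to supply dissolved drug more slowly than it could. It should still beat the crystalline control, but in so short an experiment she risks underestimating the advantage, and attributing the shortfall to the membrane.

She should load the fenofibrate at the solvent's atmospheric boiling point, which gives markedly faster release. For 2.4 g of drug and 5.6 g of silica in 100 mL, this means vented rotation at 77 °C until the liquid has gone. Vacuum belongs only to the final drying, below 10 mbar for 30 minutes. Before dosing any cells, she should check the powder by calorimetry and diffraction, and measure its non-sink dissolution.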